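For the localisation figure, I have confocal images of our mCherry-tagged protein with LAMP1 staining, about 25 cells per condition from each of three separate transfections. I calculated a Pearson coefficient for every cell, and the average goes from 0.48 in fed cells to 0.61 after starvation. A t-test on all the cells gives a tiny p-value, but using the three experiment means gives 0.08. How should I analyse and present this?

Use the three transfections as your replicates. Cells from one transfection aren't independent, so the pooled p-value overstates the evidence.

1. If each transfection was split into fed and starved dishes, run a paired t-test on the experiment means. If your 0.08 was unpaired, pairing may lower it by removing day-to-day variation. A mixed model allowing the starvation effect to vary by experiment should give much the same answer.

2. Show a SuperPlot, with cells as faint dots coloured by experiment, the means as large symbols, and lines joining each pair.

3. Report the 0.13 increase with its 95% confidence interval and exact p-value, stating that n is three experiments of about 25 cells per condition.

If the paired result is 0.08, describe the increase, say whether all three experiments agreed, and acknowledge the uncertainty. If the claim is central, fix a new sample size in advance, perhaps five or six transfections, rather than adding repeats until p passes 0.05. More cells per dish will help little.

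Before repeating, check that you used identical acquisition settings and per-cell masks, since empty background inflates Pearson values. Also blot fed and starved lysates for free mCherry. It survives in lysosomes, so starvation-induced autophagy can increase overlap without the intact protein relocating. An mCherry-only control helps test for that bulk uptake.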